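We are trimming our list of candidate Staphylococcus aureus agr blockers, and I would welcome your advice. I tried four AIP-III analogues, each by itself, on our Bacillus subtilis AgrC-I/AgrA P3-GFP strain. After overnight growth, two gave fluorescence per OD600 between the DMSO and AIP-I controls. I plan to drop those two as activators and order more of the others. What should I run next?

Keep all four. Their parent, AIP-III, inhibits group-I S. aureus yet gives roughly 70% of the cognate response in Bacillus, so yours may be reversing too.

First, compare saturating AIP-I with DMSO. Background AgrA activity can limit that difference to around twofold, in which case try less inducer. Next, titrate each analogue against fixed AIP-I, with AIP-II and AIP-III for comparison, and look for signal below AIP-I alone. Finally, retest in an S. aureus reporter before discarding any, because neither an effect's sign nor its strength reliably survives a change of host.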